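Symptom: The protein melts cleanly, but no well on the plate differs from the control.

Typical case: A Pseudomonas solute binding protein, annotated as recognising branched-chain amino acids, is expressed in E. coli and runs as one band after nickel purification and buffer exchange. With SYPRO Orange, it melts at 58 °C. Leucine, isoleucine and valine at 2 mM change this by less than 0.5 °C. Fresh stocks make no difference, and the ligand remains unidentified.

Possible cause: The site may contain an amino acid acquired during expression. Routinely purified protein can give no signal with its real ligand, although the same compound raises its melting point by some 10 °C after extensive dialysis. Having ligand in large excess is no safeguard, despite what equilibrium calculations suggest.

Remedy: The first two steps matter most. Complete them before changing libraries, since a larger screen would use the same doubtful protein.

1. Dialyse with strong stirring, replacing the buffer about four times. One exchange is often inadequate for a tight binder because only about KD/(KD + [empty protein]) of the ligand is free to leave. That can be under one percent.
2. Repeat leucine, isoleucine and valine at 1–2 mM with 20–40 µM protein. Calculate shifts against a new control made from the dialysed batch.
3. Extend the plate to all amino acids. Annotations often get the family right and the compound wrong.
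4. If there is still no response, unfold with 6 M guanidine hydrochloride, refold by dialysing twice, and filter. Make sure the melt is cooperative, then screen once more. A good curve alone does not establish a vacant site.
5. Confirm shifts of roughly 2 °C upward by isothermal titration calorimetry, and include similar compounds. Small shifts can accompany tight binding, while large ones may yield no detectable heat.
6. Turn to other chemical classes if the stripped material stays silent.

Verification: Look for a baseline below the original 58 °C and a calorimetric stoichiometry near one. Provided concentrations are accurate, a much smaller value points to leftover ligand or inactive protein. An increase after more stripping favours the former. Mass spectrometry offers a direct test of occupancy.

Limitations: Recovery has been seen with only a small number of proteins, without chemical proof of carryover. Some remain negative because their ligand was never offered, the site stayed filled or refolding went wrong.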